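How much does "specific" promise? Several fruit fly lines are catalogued as driving genes specifically in salivary glands. Coupled to a cell-death gene, they kill the whole larva, probably through activity in other organs, and the glands wrongly appear essential. Whatever a selective tool touches unnoticed is charged to its advertised target.

**Worked case.**

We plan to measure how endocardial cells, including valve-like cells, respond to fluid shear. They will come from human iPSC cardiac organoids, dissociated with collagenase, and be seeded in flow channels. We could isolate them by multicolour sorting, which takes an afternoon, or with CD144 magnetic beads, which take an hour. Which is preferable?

The beads let one antigen define the target, so they will capture its other bearers too. CD144 corresponds to the fly driver, and vascular endothelium to the other organs. Ordinary iPSC valve cultures contain such cells, and organoids may well do so, in which case vascular shear responses would be reported as endocardial.

Choose the sorter, and use its extra colours for LEPR and CLDN5. Among live CD144+ cells, retain those that are LEPR+ CLDN5− and reject the CLDN5+ vascular population. Selecting on NPR3 instead would keep chamber endocardium but sacrifice valve cells. Since organoids are a new setting for this gate, compare the fractions by qPCR before seeding: the retained cells should have more TMEM108 and less PREX2.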